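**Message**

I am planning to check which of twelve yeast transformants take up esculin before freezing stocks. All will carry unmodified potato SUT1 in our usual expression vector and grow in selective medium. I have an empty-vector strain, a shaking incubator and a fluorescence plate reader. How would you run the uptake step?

**Reply**

A pass-or-fail test can reject good material if its stimulus is too weak for the subject. Long rat lymph vessels often ignore pressure gradients that slow short ones, probably for lack of shear. Similarly, low-affinity SUT4 can look inactive in 1 mM esculin, though labs' findings vary.

This needs a responder less sensitive than the assay was designed for. Yours is SUT1, the high-affinity type that the standard concentration suits, so use 1 mM.

Resuspend each pellet in 200 µL of esculin in 25 mM citrate buffer near pH 3, and shake for 60 minutes at 30 °C. Wash twice, read at 367 nm excitation and 454 nm emission, and divide by OD600. Check the readings against your empty-vector strain, and freeze the transformants that clearly exceed it.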